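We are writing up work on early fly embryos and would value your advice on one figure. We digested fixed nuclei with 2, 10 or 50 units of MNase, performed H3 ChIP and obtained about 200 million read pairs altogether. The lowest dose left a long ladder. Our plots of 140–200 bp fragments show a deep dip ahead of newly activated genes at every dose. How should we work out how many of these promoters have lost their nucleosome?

Hold off on counting dips as losses. A fragile nucleosome would give the same picture, since 2 units can already cut it to less than your lower size limit. Merely relaxing that limit leaves its signal overwhelmed by intact neighbors.

Return to the unfiltered pairs and build a separate track of inserts under 140 bp for each dose. Normalize each to a million short inserts, never to the whole library. Call peaks on the 2-unit track, requiring five or more fragments. Accept those that overlap no ordinary nucleosome, or that reach four times the separately normalized 140–200 bp signal at that dose.

Then follow the accepted peaks through 10 and 50 units. A peak that fills your dip, lies within 200 bp upstream of the start site and falls away steeply indicates an unstable histone particle.

Before interpreting the remaining promoters, multiply the 2-unit short-insert count by 170 and divide by the mappable genome size. Aim above 1.3. Calls fall off quickly near that depth, so describe those promoters as having no detected particle, which does not establish loss.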